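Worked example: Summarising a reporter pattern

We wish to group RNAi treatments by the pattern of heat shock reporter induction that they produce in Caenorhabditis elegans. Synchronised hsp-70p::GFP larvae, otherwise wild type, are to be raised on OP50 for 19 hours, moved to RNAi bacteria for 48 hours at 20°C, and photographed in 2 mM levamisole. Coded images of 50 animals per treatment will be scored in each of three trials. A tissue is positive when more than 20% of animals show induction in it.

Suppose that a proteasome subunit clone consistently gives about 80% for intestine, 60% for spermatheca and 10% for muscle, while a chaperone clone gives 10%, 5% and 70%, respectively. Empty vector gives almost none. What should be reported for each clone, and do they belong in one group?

Begin with the control. Empty vector gives almost no induction, so growth, handling and mounting in levamisole are not switching on the reporter, and the signal can be attributed to the RNAi treatments.

Next, apply the threshold. With 50 animals, a tissue is positive when more than 10 show induction. The proteasome clone gives about 40 animals for intestine, 30 for spermatheca and 5 for muscle. The chaperone clone gives about 5, 2 or 3, and 35, respectively. Every value lies comfortably to one side of the threshold, and the calls hold across three trials scored from coded images.

One might wonder whether these patterns merely show where feeding RNAi works best. For that to explain the difference, tissue access would have to reverse between treatments. Yet both use the same strain, stage and feeding schedule, and the results are reciprocal. The chaperone clone can induce the reporter in muscle, while the proteasome clone can induce it in intestine and spermatheca. A general weakness of RNAi in one tissue would not produce that contrast, and neurons, the notably resistant cells, are not being scored. Uneven delivery therefore does not alter a grouping based on the induction that each treatment produces.

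Finally, compare the calls. The two clones disagree in all three tissues and share no positive one.

Report the proteasome subunit clone as positive in intestine (80%) and spermatheca (60%) and negative in muscle (10%). Report the chaperone clone as positive in muscle (70%) and negative in intestine (10%) and spermatheca (5%). They belong in separate groups, one with an intestine and spermatheca pattern and the other with a muscle pattern.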